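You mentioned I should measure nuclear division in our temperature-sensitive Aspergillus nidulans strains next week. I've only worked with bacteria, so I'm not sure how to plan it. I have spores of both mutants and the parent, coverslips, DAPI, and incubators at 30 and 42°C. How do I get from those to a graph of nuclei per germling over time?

Germinate the spores on coverslips at both temperatures, fix a coverslip at each time point, and count the DAPI-stained nuclei. Each spore starts with one nucleus, which divides to give two, four and then eight.

Count spores with a haemocytometer and dilute to about 100,000 per ml in rich medium, such as yeast extract and glucose with your strains' required supplements. Pour this over sterile coverslips in one Petri dish per strain and temperature. Prewarm the medium and don't shake, since the spores stick to the glass as they germinate. Remove a coverslip every two hours up to 12 hours. Try the parent first to check the timing, as germination is slower at 30°C.

Fix in 4% formaldehyde in PBS with 0.1% Triton X-100 for 20 minutes in a fume hood. Rinse, stain with about 0.5 µg/ml DAPI for five minutes, rinse again and mount cells down. At 60x or 100x, focus through 100 cells per coverslip, recording nuclear number and whether each has a germ tube, which helps separate failed division from failed growth.

Plot mean nuclei per cell against hours, with one line per strain and temperature and error bars from three independent experiments. A division mutant should resemble the parent at 30°C but stall, often at one nucleus, at 42°C. Return dishes to the incubator quickly, because cooling can release the block.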